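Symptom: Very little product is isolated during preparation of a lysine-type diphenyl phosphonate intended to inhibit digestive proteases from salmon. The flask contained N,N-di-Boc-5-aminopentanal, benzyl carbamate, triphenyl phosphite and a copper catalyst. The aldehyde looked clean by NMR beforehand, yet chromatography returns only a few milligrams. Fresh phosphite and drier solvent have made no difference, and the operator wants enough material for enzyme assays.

Likely cause: Double Boc protection fails in this Lewis acid-catalysed condensation, possibly because one group is lost and the chain cyclises.

Remedy: Replace the aldehyde with 5-azidopentanal, which should lift the yield from 5% at best to around two thirds. Examples are few, so run a pilot. Use copper(II) triflate in dichloromethane for triphenyl phosphite, but boron trifluoride etherate in acetonitrile for the 4-acetamidophenyl analogue. Afterwards, reduce with resin-bound triphenylphosphine in wet THF for about three days and filter.

Caution: Small azides can explode. Keep batches small, shielded and undistilled.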